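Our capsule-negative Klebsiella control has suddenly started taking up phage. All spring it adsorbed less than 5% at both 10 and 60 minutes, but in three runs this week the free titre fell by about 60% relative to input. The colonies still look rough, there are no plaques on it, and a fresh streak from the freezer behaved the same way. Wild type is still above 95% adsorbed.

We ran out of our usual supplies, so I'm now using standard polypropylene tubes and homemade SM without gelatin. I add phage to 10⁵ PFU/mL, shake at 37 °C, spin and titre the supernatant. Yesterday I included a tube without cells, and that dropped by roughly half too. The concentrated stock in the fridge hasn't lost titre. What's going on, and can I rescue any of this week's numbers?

Your dilute phage is probably sticking to the new tubes or being inactivated by shaking without gelatin. The cell-free loss accounts for most of the apparent adsorption.

1. Restore 0.01% gelatin, or use 0.1 mg/mL BSA or LB, including in your dilution tubes.
2. Compare cell-free tubes with and without protein at 0, 10 and 60 minutes. If losses persist, try low-binding tubes and gentler mixing, and check the SM's magnesium and pH.
3. Repeat with a matched blank at every time point.

Yesterday's run can be roughly corrected: 40% remaining against 50% in the blank gives 20% apparent adsorption, which could be counting noise. The runs without blanks need repeating, although they still show that wild type binds strongly.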